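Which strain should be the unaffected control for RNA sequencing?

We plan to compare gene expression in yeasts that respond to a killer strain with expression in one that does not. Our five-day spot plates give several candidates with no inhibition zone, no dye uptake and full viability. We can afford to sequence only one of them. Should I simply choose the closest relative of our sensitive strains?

Accepted answer: First establish that your candidates are unaffected. Your screen detects death and inhibition, but surviving cells can elongate and produce a delayed, raised white halo. Using such a strain as your baseline could hide shared response genes.

Retest each against both the producer and its toxin-cured derivative. Watch for rings for about two weeks, although that duration is unvalidated. Count elongated cells per normal cell next to both spots and in faraway lawn. Exclude candidates with producer-specific rings or elongation, then choose the closest relative remaining, provided your sensitive control was killed.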